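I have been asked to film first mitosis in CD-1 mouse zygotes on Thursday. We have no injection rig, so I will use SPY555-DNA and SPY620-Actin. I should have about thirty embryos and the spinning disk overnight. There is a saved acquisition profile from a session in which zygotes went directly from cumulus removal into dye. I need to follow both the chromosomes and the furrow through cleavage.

That profile was made on embryos still inside the zona pellucida. I would expect small dyes to pass through such a porous coat, yet taking it off reportedly strengthens labeling greatly. I will try that before adding dye or laser power, either of which can disturb division.

I will watch a few embryos at a time in acid Tyrode's, lift them out as the zona disappears, and rinse them gently through several KSOM drops. They then get 1.5 hours in 500 µL KSOM with the DNA dye at 1:1,000 and the actin dye at 1:2,000, without oil, at 37°C in humidified 5% CO₂. I will wash and mount them in 1:1,500 of each dye, adding oil last.

The saved profile could now saturate, so I need a new pilot on stripped embryos, with room for condensed chromosomes to brighten. Only one laboratory has described the gain, without numbers, so I will also image stained intact siblings at matching, unsaturated settings. Unstained embryos, with and without zonae, will be my reference for normal cleavage.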